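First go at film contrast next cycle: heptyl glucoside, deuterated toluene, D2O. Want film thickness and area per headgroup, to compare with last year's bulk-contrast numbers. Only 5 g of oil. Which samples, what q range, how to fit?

Remake last year's compositions by volume with deuterated toluene, at three surfactant concentrations. Add about 10% H2O to the D2O to match the oil. Include one bulk-contrast repeat and both solvent blanks. Making 1 mL each for 1 mm cells uses roughly 2 g of oil, leaving enough to recheck phase boundaries, which deuteration shifts.

Cover about 0.005 to 0.5 Å⁻¹ on absolute scale, counting longest at high q, where thickness shows.

Above the peak, fit a sheet model, q⁻² times a Gaussian thickness factor, plus background. Use a shell model for droplets. The amplitude and known film volume give the area. Divide by the number of interfacial molecules, subtracting dissolved monomer, which is substantial for heptyl glucoside. Allow for hydroxyl exchange in the contrast.

Treat last year's values as apparent, and fit roughness separately for each contrast. Sugar headgroups probably add film-like scattering in bulk contrast, lowering fitted roughness and inflating area. Check those curves for a plateau in roughness-corrected Iq⁴ before comparing areas.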